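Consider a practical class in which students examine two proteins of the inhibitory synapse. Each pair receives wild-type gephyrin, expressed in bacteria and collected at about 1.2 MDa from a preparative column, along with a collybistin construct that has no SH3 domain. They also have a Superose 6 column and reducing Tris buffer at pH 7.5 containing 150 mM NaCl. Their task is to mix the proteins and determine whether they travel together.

The gephyrin was collected at about 1.2 MDa, which identifies it as the higher-oligomer fraction. This matters because isolated trimers, which elute near an apparent 315 kDa, need added brain lipids to form a complex that survives the column, even when collybistin lacks SH3. Higher oligomers assemble in plain buffer. Lipid would raise the yield, but the question here can be answered by ordinary mixing.

Bring the two proteins to about 17 µM each, hold them on ice for 30 minutes, and centrifuge. Chromatograph the supernatant, followed by each protein alone at the same concentration and injection volume. Overlay the traces and examine corresponding fractions by SDS-PAGE.

Association appears as a gain in the void peak, with collybistin moving there from its free position near 60 kDa. Express this as collybistin's band intensity in the void divided by its total across the fractions, and do the same for gephyrin. The assembly may be described as apparently larger than 5 MDa, but material in the void is unresolved, so neither its true mass nor its subunit ratio follows from the run.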